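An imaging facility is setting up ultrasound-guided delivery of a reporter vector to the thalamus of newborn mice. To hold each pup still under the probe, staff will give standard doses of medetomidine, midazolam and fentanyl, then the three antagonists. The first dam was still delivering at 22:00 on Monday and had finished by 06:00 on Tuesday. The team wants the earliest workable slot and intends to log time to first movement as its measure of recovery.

Reserve Thursday between 12:00 and 18:00, and judge recovery over at least 24 hours. Both choices follow from how the recovery record comes about.

First movement occurs when the antagonists block the sedatives, which takes minutes. Survival is decided much later: pups given this regimen before about 48 hours of age can be expected to wake and then die after 12-24 hours. A movement log would score those animals as successes. Ultrasound improves needle placement but leaves that drug exposure unchanged.

Let B be the latest time the last pup could have been born, and T the induction time. Every pup is at least T − B old, so we require T ≥ B + 48 hours. Adding a margin within the tolerated 48-72 hour window gives T = B + 54 to 60 hours. With B at 06:00 on Tuesday, that means Thursday afternoon. Wednesday is still too early.

Because the threshold is only roughly known, begin with a few healthy pups. Keep them warm and compare their breathing, colour and milk spots with untreated littermates through the night and the following day before booking more.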